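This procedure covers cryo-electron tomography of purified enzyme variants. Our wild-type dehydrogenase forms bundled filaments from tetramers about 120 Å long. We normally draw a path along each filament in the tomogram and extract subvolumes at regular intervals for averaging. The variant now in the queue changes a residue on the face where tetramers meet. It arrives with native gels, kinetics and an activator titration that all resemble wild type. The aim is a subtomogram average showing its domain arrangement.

Plan to locate individual tetramers before drawing any paths. An interface variant can look normal biochemically and still be almost wholly unassembled in ice. Free units may catalyze and respond to activator, and oligomer bands do not prove that long filaments survive on grids. Extraction along paths would then omit most of the sample.

1. Locate the substitution in the assembled structure. Include residues that move on assembly or brace backbone contacts in your definition of the interface, because position is a better warning than a normal gel.
2. Record unfolding curves for variant and wild type, with a nonpolymerizing control if available. Calculate ΔTm = Tm(variant) − Tm(wild type). If heating releases autoinhibition, compare half-activation temperatures after preheating as well. Lower values raise suspicion without proving disassembly, since a less stable domain also lowers them.
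3. Check solubility with every intended ligand, and screen each mixture on its own grid. Ligands can promote assembly or precipitate the protein.
4. Make the first search a three-dimensional blob pick at tetramer size. Use subvolumes 1.5–2 times the longest axis, which is 180–240 Å here, and add a larger search for paired tetramers. Use neither helical symmetry nor orientations derived from a filament axis, because both assume the assembly in question.
5. Examine tomogram slices and reference-free classes before collecting the full set. Draw paths only where filaments are visible. If the particles are all separate, ordinary untilted collection may serve better.
6. When filaments are missing, image wild type prepared in identical buffer at identical concentration. A concentration series or mass photometry helps show whether association is weak or grid preparation is responsible.

This precaution rests on preliminary imaging of a different enzyme and cannot predict proportions or behavior in cells. Some interface variants keep their filaments. If an enzyme must polymerize to catalyze, normal activity remains useful evidence of assembly.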